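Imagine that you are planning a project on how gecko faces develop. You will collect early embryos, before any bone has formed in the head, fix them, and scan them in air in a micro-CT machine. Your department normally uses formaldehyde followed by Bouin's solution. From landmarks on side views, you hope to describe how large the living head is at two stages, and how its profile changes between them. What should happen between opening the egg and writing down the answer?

You might be tempted to trust the scanner because its readings repeat so well. But if every head has changed in the same way, repeating the readings will never tell you.

We know that in unossified embryonic mouse heads, formaldehyde followed by Bouin's can remove about a quarter of linear size and alter shape. Formaldehyde–glutaraldehyde mixtures shrink those heads far less. Yet with 1% glutaraldehyde, a head can come out of a scan in air the right size and the wrong shape, perhaps through sagging or handling. Even in mice, different labs get different results. For your geckos, these are risks that you need to measure.

So begin with six to ten embryos, and photograph each one fresh, submerged beside a scale. This matters most, because you can never go back for that picture.

Next, try the recipe that limits distortion in mice. Fix overnight at 4°C in phosphate-buffered saline containing 4% formaldehyde and 5% glutaraldehyde. Follow with 1 hour in iothalamate meglumine at room temperature. Even this costs mouse heads just under a tenth of their linear size and can leave slight distortion.

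Photograph your embryos again after each fixation step and after the scan. Reposition a few and retake their pictures, so that you know your own error. Now ask two separate questions of each head. What fraction of its fresh size remains? And with size set aside, how much has its shape changed?

If the fraction is consistent, the first correction to try is dividing your measurements by it. Give each stage its own fraction if they differ, and don't borrow one from mice. Centroid size is linear already, so take no cube root.

No division will restore a profile. If the distortion approaches the difference between your stages, try gentler handling and a supported mount, and measure again before you attribute that difference to development.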